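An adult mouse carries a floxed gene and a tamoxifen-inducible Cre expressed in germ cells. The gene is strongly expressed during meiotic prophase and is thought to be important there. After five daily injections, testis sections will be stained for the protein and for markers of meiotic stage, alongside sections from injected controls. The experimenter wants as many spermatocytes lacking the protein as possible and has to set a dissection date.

Let N(t) be target cells per tubule cross-section, t days after the last injection, and let f(t) be their protein-negative fraction. The usable yield is Y(t) = N(t) × f(t).

If protein disappeared only through division and every cell survived, a long wait would maximize Y. But nondividing spermatocytes can degrade a protein within days, so f can rise quickly.

Now split N into deficient cells, D, and cells retaining protein, P, giving f = D/(D + P) and Y = D. If deficient cells die and their deficient precursors arrest, D drains without being refilled. Cells that escaped deletion keep replenishing P. Therefore f and Y peak early and then fall, and late samples understate both deletion and its effects.

To locate the peak, measure N and f on days 0, 2, 4, 6 and 8. Dissect on the first day when most target cells are negative and N is still close to the control value.

The argument assumes that deficient cells are lost. If N holds while f keeps climbing, extend the series.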